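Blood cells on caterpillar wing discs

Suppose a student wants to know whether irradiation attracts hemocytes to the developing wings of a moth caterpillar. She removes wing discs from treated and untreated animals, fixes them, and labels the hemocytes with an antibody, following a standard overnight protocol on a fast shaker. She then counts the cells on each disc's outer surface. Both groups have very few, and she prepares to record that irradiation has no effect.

A surface count describes the cells that survive preparation. Organs bathed in hemolymph collect a variable number of loosely attached cells, while recruited cells appear to hold more tightly. Vigorous processing can remove both kinds. Omitting washes is no remedy, because the loose cells then swamp the comparison. Between these extremes, controls lose more cells than recruiting tissue, and this difference in retention reveals the response.

The student should therefore construct a washing curve. She fixes treated, untreated and known recruiting tissue, then samples each after zero to five 10-minute washes in PBS with 0.1% Tween-20 under gentle rotation. Three or four is a reasonable first guess. Labeling the hemocytes before dissection avoids staining washes and lets her test the complete antibody protocol alongside. She adopts the condition giving low, consistent controls and a populated positive control, applies it to new animals, and reports wash-resistant cells with the washing conditions.

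This approach comes from Drosophila, where laboratories' findings vary. Her curve must establish whether it holds in moths.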